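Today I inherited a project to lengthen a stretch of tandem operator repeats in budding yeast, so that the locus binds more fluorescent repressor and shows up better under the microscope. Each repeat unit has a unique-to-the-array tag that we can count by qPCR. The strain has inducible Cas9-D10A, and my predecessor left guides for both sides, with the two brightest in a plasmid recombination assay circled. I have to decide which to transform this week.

I should resist using both circled guides. Strong nicks on both flanks can give disappointing growth of an array, or none, whereas a barely active partner can greatly boost a strong one. First I will measure each guide alone at this locus, because position can overturn the plasmid ranking. Then I will match the best with an opposite guide about a third to half as effective, and also with a weak one. Support for this comes from only two arrays, so I will compare copies gained per generation myself and keep the fastest pair.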